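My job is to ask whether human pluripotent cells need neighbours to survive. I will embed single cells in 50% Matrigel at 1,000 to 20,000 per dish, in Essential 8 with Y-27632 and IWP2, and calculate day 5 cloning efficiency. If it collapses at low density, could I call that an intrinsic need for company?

I would be inferring a limit from just one lean environment, where an unmet requirement can look like a fixed property. Sugar-loaded carbon grows bacteria poorly in closed flasks but well under flowing water, probably because flow supplies scarce minerals.

Likewise, my loneliest cells might manage perfectly well if better provided for, and I would overstate their dependence. Specifically, Essential 8 has no albumin, and Y-27632 alone can fail to keep sparse embedded cells alive. Nobody has established why albumin helps, and results across labs are uneven.

So I will run each density in triplicate with and without 1% serum albumin at seeding, keeping 10 µM Y-27632 and IWP2. I will add a 10% CloneR reference, which the combination should approach, and interpret only after comparing the curves.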